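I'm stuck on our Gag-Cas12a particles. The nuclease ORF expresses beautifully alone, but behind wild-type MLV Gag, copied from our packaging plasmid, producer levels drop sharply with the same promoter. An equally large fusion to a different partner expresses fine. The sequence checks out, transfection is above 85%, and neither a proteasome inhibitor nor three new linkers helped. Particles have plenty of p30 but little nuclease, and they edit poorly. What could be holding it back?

My best bet is Gag's native coding sequence. The fusion is translated as one protein, so Gag can limit even a well-expressed cargo, possibly through poor translation or cryptic splicing. Your p30 can come entirely from helper Gag-Pol.

1. Human codon-optimize the fusion's Gag, also removing predicted splice sites, since single mutations can expose neighboring ones. Leave the helper alone. The benefit for Cas12a is uncertain, so compare both versions for expression, nuclease per p30 and editing at matched doses.
2. Meanwhile, run RT-PCR on DNase-treated producer RNA, from the 5′ UTR to several positions along Cas12a, with plasmid and no-RT controls. Sequence any short products and remove mapped splice sites.
3. If the RNA is intact but scarce in the cytoplasm, suspect poor export or stability and add a WPRE too.

Also blot cells transfected without helper, since recovery would implicate viral protease cleavage. If recoding fails, recruit separately expressed Cas12a to Gag through FKBP/FRB.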